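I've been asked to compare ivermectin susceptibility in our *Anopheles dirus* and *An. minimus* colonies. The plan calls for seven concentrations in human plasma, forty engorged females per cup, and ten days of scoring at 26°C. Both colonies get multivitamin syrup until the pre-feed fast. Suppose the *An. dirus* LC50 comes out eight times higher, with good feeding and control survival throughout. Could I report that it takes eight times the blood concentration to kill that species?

I'd be measuring a ratio under one set of conditions and quoting it for another. That works only if the change of conditions scales both halves of the ratio equally. Handling two organisms identically doesn't guarantee this, and healthy controls show only that they tolerate the handling.

In this case the halves move apart. Plasma is less lethal than whole blood to *An. dirus* at a given ivermectin concentration, so my numerator rises. It is more lethal to *An. minimus*, so my denominator falls. The reversal has no known explanation. Continuous vitamins can also lift the *An. dirus* LC50 by roughly 70%, with no shift apparent in *An. minimus*. Eightfold would therefore exaggerate the gap in blood, and I couldn't borrow one species' correction, or even its sign, for the other.

To make a claim about blood, I'll feed fresh whole blood. I'll dilute the DMSO stock in AB-positive plasma in amber glass, then add one part to 99 parts blood. Adults will get 5% multivitamin syrup with 5% sucrose for their first 48 hours, and 10% sucrose afterwards, which seems to aid survival while avoiding most of the inflation. The first run will include sucrose-only females from each cohort to check that.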